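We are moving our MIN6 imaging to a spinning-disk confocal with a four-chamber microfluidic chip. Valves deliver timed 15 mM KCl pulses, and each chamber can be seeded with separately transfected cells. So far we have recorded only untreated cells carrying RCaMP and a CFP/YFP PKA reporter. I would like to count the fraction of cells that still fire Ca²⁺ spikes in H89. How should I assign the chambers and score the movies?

The usual approach is to threshold each cell's RCaMP trace, but under H89 this can label spiking MIN6 cells as silent. Small rises barely occupy an indicator with a Kd near 1 μM, and confocal optics do not change its affinity.

Seed two chambers with your existing combination. Seed two with cells co-expressing RCaMP and YC-Nano50, whose Kd is about 50 nM, omitting the PKA reporter because its colors would overlap. Assign vehicle and H89 within each pair. Start treatment before stimulation, put it in both KCl and wash reservoirs, and run one valve program that includes buffer-to-buffer switches.

For each cell, divide red intensity and the background-subtracted yellow/cyan ratio by their baselines. Both Ca²⁺ indicators should track all vehicle pulses. Calculate your fractions from YC-Nano50, accepting only reversible rises that coincide with KCl and exceed switching artifacts. Check apparently silent cells for saturation at rest.

Label these fractions as coming from parallel chambers. They do not establish equal spike amplitudes. Evidence for the mismatch is sparse, so inspect your own paired traces for it.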